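A crystallographer who fuses a peptide to the protein 14-3-3 and supplies a kinase naturally assumes that the phosphate in the binding groove belongs to that peptide. Yet the connecting linker can sit there instead, backwards, probably because the kinase phosphorylates it too. A blurry map may hide the substitution.

Someone mapping DNA by chemical cleavage similarly expects cuts only at guanine and adenine. The thymine substitute aminoallyl-dU also breaks, by an unknown mechanism, and its bands can pass for exposed guanines. In both cases, a step acts beyond its intended target and manufactures a convincing imitation.

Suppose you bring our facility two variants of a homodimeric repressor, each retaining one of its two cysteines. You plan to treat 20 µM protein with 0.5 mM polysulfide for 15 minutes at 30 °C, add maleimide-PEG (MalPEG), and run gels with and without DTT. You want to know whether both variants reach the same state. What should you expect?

MalPEG, like the kinase and the cleavage reagents, can do more than intended. Polysulfide may link subunits, and labeling can separate them again, probably by breaking a sulfur bridge. The imitation here is a PEGylated monomer that sheds its PEG with DTT. Your variants could therefore look alike even if one was wholly covalent dimer and the other only partly so. You would overstate free persulfide and miss the difference.

Take that pattern as support for sulfur incorporation, and establish each variant's earlier form separately. Send us three aliquots of each: unlabeled, treated with 1–5 mM MalPEG, and treated with MalPEG then excess DTT. A copper-oxidized control cannot replace the first, because ordinary disulfide dimers survive labeling. We will run them unboiled on non-reducing SDS-PAGE and report crosslinking as dimer intensity over dimer plus monomer in the unlabeled lane.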